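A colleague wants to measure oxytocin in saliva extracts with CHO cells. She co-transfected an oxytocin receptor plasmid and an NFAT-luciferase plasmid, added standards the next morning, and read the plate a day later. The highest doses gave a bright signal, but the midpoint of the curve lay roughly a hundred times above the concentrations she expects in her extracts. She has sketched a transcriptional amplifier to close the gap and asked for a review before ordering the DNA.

A dose-response curve from transiently transfected cells reflects how the DNA was delivered as well as how the sensor was designed. Its EC50 can be more than a hundredfold higher than the same parts give once the receptor is integrated, which could account for her whole gap. Uneven plasmid uptake is the likely cause, and changing the DNA dose leaves that unevenness in place. She should hold the order and measure a stable pool first.

1. Clone the constitutively expressed receptor into a selectable Sleeping Beauty transposon. Ideally, put the reporter in a second one with another marker.
2. Transfect 600,000 cells for 16 hours with 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine.
3. Select for about ten days, starting from 5 µg/mL blasticidin and 2.5 µg/mL puromycin as the markers require. These are HEK-293T conditions, so adjust them until untransfected CHO cells die.
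4. Treat the pool with vehicle and 1 pM to 10 µM oxytocin in triplicate for about 24 hours, first transfecting the reporter if it is not integrated. Include co-transfected and receptor-free cells with identical reporter, medium and timing.
5. Fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), where c is concentration and h is the Hill slope. Confirm both plateaus and compare log EC50 across independent runs.
6. Check that her expected concentrations give graded signals above the vehicle mean plus three standard deviations.
7. If detection is marginal or she wants a permanent line, sort single cells and screen a few dozen clones. Verify the final line with an antagonist, in saliva extract and across passages.

The evidence for so large a shift is narrow, and only her side-by-side curves will show its size for this receptor. The amplifier is worth ordering if the stable cells still fall short.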